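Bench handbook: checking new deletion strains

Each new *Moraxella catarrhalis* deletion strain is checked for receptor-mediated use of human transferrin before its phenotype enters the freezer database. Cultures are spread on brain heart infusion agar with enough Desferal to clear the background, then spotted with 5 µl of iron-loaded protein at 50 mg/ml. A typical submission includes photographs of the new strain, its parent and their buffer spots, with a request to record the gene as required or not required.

The submission lacks a receptor-null strain, so even clear backgrounds leave receptor dependence unproven.

1. Plate the parent and a tbpA deletion across 10–50 µg/ml Desferal, because receptorless cells can grow fully on transferrin when the lawn is barely suppressed.
2. Keep concentrations where the parent grows strongly and the deletion fails, because growth there requires the receptor.
3. Test new strains at both extremes of that range, because accessory genes can seem indispensable at the top.
4. Include the tbpA deletion every time. If it grows, repeat with more Desferal, because the receptor is being bypassed.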